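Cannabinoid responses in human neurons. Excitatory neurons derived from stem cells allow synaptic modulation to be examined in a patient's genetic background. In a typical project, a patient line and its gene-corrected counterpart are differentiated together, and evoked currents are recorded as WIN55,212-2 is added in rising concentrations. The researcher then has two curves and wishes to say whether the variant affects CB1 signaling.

A concentration-response curve reflects the agonist's efficacy as well as the condition of its receptor. A strong agonist can produce full inhibition through a small share of receptors, while a partial agonist depends on most of them. This probably explains why WIN can show an unaltered EC50 and plateau when endocannabinoid signaling has almost failed.

The comparison therefore needs two further ligands. Expose both lines to the native agonist 2-AG, initially at 0.1–10 µM, and to the partial agonist THC at 0.01–1 µM. Hold stimulation at 0.1 Hz for every drug, because partial agonists inhibit less at faster rates. Convert the currents to percent inhibition, 100 × (1 − drug amplitude/baseline amplitude), and fit logistic curves.

A rightward 2-AG shift with a lower THC ceiling signals impaired CB1 function even if the WIN curves coincide. It does not prove that receptors are fewer. Results from different groups conflict, and the pattern may not extend to human cells, so check it with all three ligands across separate differentiations.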